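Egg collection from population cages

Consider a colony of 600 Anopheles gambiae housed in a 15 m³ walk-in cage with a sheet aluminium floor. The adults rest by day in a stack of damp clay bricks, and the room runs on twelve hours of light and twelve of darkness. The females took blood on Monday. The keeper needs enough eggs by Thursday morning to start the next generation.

Before dusk on Wednesday, set a dish of wet filter paper beside the bricks and aim a faint lamp at it. Leave the lamp on until morning while the room lights cycle normally. Although these mosquitoes lay at night, complete darkness in such a cage often leaves eggs scattered on the floor, probably because shiny metal resembles water and the dish is hard to locate. Use the least light that visibly singles out the dish. No best brightness is known, so inspect the floor after each collection and adjust accordingly.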